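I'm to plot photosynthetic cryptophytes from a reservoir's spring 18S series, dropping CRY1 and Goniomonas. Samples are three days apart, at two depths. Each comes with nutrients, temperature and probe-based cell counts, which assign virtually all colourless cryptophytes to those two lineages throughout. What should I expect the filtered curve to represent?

Missing the bloom is the standard fear, but three-day spacing should catch it. More interesting is that I'm letting taxonomy speak for function, which overcounts whenever other cells carry the same tag. A zebrafish macrophage reporter does this by lighting up neutrophils and other immune cells too. With cryptophytes, cells lacking plastids apparently hide under photosynthetic genus names, and then only plastid-scored counts give the right curve.

That requires plenty of colourless cells outside the lineages I remove. Here, independent counts of these very samples show almost none, across the whole season.

I therefore expect the curve to represent photosynthetic cryptophytes, in the ordinary sense of relative read abundance. I'll drop CRY1 and Goniomonas, divide the remaining cryptophyte reads by all eukaryotic reads, and plot each depth as planned.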